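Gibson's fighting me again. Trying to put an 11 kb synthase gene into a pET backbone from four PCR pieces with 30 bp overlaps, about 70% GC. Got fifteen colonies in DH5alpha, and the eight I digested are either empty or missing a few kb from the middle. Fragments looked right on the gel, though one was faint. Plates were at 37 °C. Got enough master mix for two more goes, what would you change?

My best bet is misassembly at the GC-rich overlaps, made worse by too little of the faint fragment. Recombination between synthase repeats comes next, while the empties probably reflect template carryover or uncut vector.

Before using more mix, send two deleted clones for whole-plasmid sequencing. Deletions at fragment ends suggest misassembly, so move those overlaps to unique, lower-GC stretches of about 40 bp. Deletions between internal repeats suggest recombination in the cells or during PCR.

Remake the faint piece using Q5 with GC enhancer and an annealing gradient, then gel-purify and quantify all four. Treat a PCR-amplified backbone with DpnI, or double-digest a cut one, and gel-purify it. Transform some alone to check background, which costs no mix.

For the first go, use about 0.05 pmol of each piece, including backbone, at 50 °C for an hour. Halving everything to 10 µL would give you four attempts. Transform NEB Stable or electroporate DH10B, and recover and grow at 30 °C to reduce rearrangements. Allow two days and include the small colonies, since deleted clones often grow faster. Screen the middle junctions by colony PCR before digesting.

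If that fails, use the remaining mix to clone two halves separately, sequence them, and join them by ligation at a unique restriction site.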